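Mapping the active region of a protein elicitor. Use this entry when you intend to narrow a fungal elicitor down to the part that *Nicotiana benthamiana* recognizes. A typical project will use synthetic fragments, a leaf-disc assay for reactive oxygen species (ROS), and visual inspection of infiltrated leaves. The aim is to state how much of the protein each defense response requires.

A quick report that "death requires a larger region" may reject a fragment that already has the necessary residues. The SGP1 fragment SNP22 elicits ROS but no obvious death as a peptide, whereas its fusion to His-tagged maltose-binding protein (His-MBP) kills. This is established only for visible death in this plant, with this carrier and elicitor family. For other elicitors, treat step 3 as an open test.

1. Scan overlapping synthetic 30-mers for ROS. Look for a shared core that survives trimming, because this shows that the scan has located an epitope. Do not rule out negative regions, which may be active in longer constructs.

2. Infiltrate the active peptide at 1, 10 and 50 µM, since a larger or better-dissolved dose might be enough. Put full-length protein on the same leaves to show that they can respond, and a solvent-matched inactive peptide to expose nonspecific injury.

3. If the peptide does not kill, infiltrate a His-MBP fusion of exactly the same residues at 1 µM. This step matters most, because fusions can reveal killing that peptides miss. Add no native flanking residues, or you will have changed length too. Always include identically purified carrier, so that damage from the preparation is not credited to the insert.

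4. Test alanine substitutions in both formats, then in full-length protein. Losing both responses through largely the same substitutions supports specific recognition, and the full-length test connects it to the native elicitor.

5. Write the format and readout beside every minimum length, because a lethal fusion does not demonstrate a lethal free peptide.

6. Choose the mapping material. Keep peptides if they kill specifically. Check the insert and try a longer segment if both formats fail. When the fusion kills but neither peptide nor carrier does, use fusions for death and peptides for ROS.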